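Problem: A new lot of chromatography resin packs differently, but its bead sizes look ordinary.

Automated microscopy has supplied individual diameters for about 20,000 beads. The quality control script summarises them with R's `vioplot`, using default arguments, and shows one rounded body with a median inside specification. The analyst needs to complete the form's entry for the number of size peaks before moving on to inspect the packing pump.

Possible cause: The plot may be smoothing two size fractions together. Equal fractions whose means differ by around 2.5 within-fraction standard deviations can appear as one body, even at this bead count. Do not enter "one" on that evidence.

Action: Apply `diptest::dip.test` to the unrounded diameters, and treat a small p-value as evidence against a single peak. Locate any valley with `DataVisualizations::MDplot` and confirm it in a narrow-bin histogram. Superimpose a normal curve centred on the median with standard deviation IQR/1.349. A flatter top in the data suggests blending without proving it. Disregard minor ripples, and check odd features against the quantiles, range and D'Agostino's skewness test.

If nothing appears: Generate artificial lots of 20,000 beads, some with one fraction and some with two spaced 2 to 3 standard deviations apart. Use the same functions, with about 100 tests per setting, since sensitivity varies with proportions and software. Record "no evidence of multimodality", the test, the plotting function and the detectable spacing. A blend remains possible, as equal Gaussian fractions under 2 standard deviations apart have only one peak.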